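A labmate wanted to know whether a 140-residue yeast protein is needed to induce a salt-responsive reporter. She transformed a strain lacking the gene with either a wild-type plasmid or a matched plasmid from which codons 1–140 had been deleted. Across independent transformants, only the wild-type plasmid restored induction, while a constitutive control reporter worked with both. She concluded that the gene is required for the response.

Her conclusion stands. Deletions become ambiguous when part of a protein is removed and the activity is credited to that part, because the cut may have disabled a surviving neighbor or shortened a necessary spacer. That situation calls for finer deletions, fragments and length-matched replacements. Her deletion covers all 140 codons, so no segment of the protein survives to be disturbed, and she makes no claim about a domain or partner. She should plot induction for both plasmids with replicate variation and report that the gene is required under these conditions.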